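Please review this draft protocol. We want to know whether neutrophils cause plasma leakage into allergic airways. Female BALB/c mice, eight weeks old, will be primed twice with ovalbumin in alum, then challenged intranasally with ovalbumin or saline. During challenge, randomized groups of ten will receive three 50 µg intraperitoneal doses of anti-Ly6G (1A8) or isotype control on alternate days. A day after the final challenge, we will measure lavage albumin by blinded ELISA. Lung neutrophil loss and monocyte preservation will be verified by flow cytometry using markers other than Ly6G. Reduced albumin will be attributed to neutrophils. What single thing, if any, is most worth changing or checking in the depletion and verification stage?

The first consideration is whether depletion will last. A 50 µg dose contains about 2 × 10¹⁴ antibody molecules, ample for a mouse's neutrophil pool, and 1A8 generally works well in young BALB/c mice. Three alternate-day doses span four days, whereas neutralizing anti-rat antibodies take roughly a week to develop. Any rebound from the marrow should appear in the lung counts. Masking of Ly6G by the injected antibody cannot mimic depletion because other markers are used, and monocyte loss is already being checked.

The remaining consideration is which other cells could change enough to affect leakage. After ovalbumin and alum priming and repeated challenge, eosinophils commonly make up half or more of lavage cells, while neutrophils are often nearer a tenth. At those proportions, losing a fifth of the eosinophils would remove as many granulocytes as eliminating every neutrophil. Eosinophil granule proteins and leukotrienes can increase airway permeability, so such a loss could plausibly lower albumin.

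That would matter little if 1A8 could not bind eosinophils. However, Ly6G appears to be expressed on a subset of mouse eosinophils under allergic, IL-5-rich conditions. This point rests on recollection, and whether expression is high enough for depletion at this dose is uncertain. The isotype control cannot exclude it, since the binding would be antigen-specific, and the planned verification would look successful either way.

The change most worth making is therefore to add absolute eosinophil counts to the existing lung flow panel, using Siglec-F with CD11c to exclude alveolar macrophages. If eosinophils are preserved, reduced albumin can reasonably be attributed to neutrophils. If they fall, the cause could be direct depletion or reduced neutrophil-dependent recruitment, and this experiment alone could not assign the leakage to neutrophils.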